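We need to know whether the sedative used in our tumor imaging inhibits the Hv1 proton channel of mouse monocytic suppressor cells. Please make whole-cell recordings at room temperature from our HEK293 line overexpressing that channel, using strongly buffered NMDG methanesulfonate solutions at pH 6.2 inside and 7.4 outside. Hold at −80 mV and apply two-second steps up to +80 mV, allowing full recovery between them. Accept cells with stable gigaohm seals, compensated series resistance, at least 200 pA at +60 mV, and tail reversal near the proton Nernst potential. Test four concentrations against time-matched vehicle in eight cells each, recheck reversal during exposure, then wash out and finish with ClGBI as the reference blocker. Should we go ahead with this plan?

A sedative can reduce proton current without touching the channel. Many are weak bases whose neutral form crosses the membrane and takes up protons in an acidic interior. That would shrink the pH gradient, shift Hv1 activation positive and resemble reversible block. Here, though, strong buffering should limit the effect, and reversal is rechecked during exposure. I expect reversal near −70 mV, moving about 6 mV for each 0.1 pH unit, so a disturbance large enough to mimic substantial inhibition should be visible.

The voltage steps themselves drain protons, especially in overexpressing cells. Full recovery between pulses and the reversal checks address that, while series resistance compensation limits voltage error. The solvent could affect the membrane or seal, but time-matched vehicle covers this along with rundown, and washout helps distinguish inhibition from deterioration.

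NMDG and methanesulfonate leave little current through other channels, and I see no strong reason to expect them to conceal a drug effect. Native HEK293 currents should be small beside a 200 pA signal that reverses near the proton potential. ClGBI has other targets and may wash out slowly, but it comes last and only has to confirm an already well-identified current.

The expression system does remove the suppressor cell's signaling environment, and room temperature may change potency. I am therefore fairly confident that this will test direct inhibition, while an indirect effect in the animal would remain possible after a negative result. That limits the claim without spoiling the experiment.

Yes, I would go ahead as written. A concentration-dependent fall in current beyond vehicle, with stable reversal and recovery on washout, would be good evidence that the sedative inhibits this channel.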